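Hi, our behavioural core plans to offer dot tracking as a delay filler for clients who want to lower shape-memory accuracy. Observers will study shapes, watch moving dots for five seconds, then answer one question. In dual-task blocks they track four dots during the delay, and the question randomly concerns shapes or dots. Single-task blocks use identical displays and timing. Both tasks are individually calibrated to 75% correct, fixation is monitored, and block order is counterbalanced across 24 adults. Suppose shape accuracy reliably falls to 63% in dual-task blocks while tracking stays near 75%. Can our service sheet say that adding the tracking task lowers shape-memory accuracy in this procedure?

To put that sentence on the sheet, I need the blocks to differ only through adding the tracking task, the drop to be real, and the wording to claim no more than the comparison shows.

Moving dots could disrupt memory just by being seen, but both block types have identical displays and timing. Fixation monitoring addresses gaze differences, and counterbalancing deals with practice and fatigue. Calibration to 75% leaves room in both directions, and the twelve-point fall is stipulated to be reliable. I am taking it as the contrast with the single-task blocks.

The most vulnerable step is attributing the loss to tracking. In dual-task blocks, observers know that they may be asked about dots, so they might encode the shapes less carefully or protect tracking at memory's expense. They also cannot prepare for one particular question, and switching to a shape judgement could cost accuracy. I can imagine the entire drop arising that way, with no damage to the stored shapes during the delay. Tracking staying near 75% would fit that account well.

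Would the sentence then be false? It would not, because altered encoding, prioritisation and question uncertainty are all consequences of adding this task in this procedure. They would undermine a claim that tracking and shape memory share a storage resource, but the sheet makes no such claim. Likewise, a client who never asked about the dots might find that observers stopped tracking, but that would be a different procedure, which the wording already excludes. Clients want lower accuracy, and accuracy is what was measured.

I see no remaining risk that calls for another control. Given that result, the sheet can say that adding the tracking task lowers shape-memory accuracy in this procedure.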